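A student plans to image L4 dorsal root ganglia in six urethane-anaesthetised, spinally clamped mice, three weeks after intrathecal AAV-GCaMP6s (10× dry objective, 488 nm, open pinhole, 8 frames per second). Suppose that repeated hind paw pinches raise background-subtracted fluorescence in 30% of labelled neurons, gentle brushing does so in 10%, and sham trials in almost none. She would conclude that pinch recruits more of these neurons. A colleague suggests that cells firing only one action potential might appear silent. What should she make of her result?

Your colleague's point turns on whether missed cells would affect both stimuli equally. GCaMP6s decays over a second or so, so eight frames per second samples it adequately, but a single spike can give a rise too small to score. That error needn't cancel, because brushing mainly drives low-threshold afferents, many with large cell bodies and narrow spikes, while pinch adds small nociceptors that tend to give more signal per spike.

To erase the difference, though, she would have to miss two-thirds of the brush-responsive cells while catching every pinch-responsive one, and more if she missed some of those too. Brushing normally evokes bursts as it crosses a receptive field, and this slow indicator sums them. Pinching also deforms the skin enough to activate many of the same touch afferents, so some missed cells would belong in both totals. Unequal detection could alter the ratio, but is unlikely to account for the whole gap.

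The other difference is that pinch may move the animal more, and shams wouldn't reproduce that. However, the spine is clamped and the open pinhole makes the signal tolerant of small focal shifts. Movement would need to create false responses in a fifth of all labelled cells, which should be obvious as abrupt, field-wide changes, unlike calcium transients that decay slowly in individual cells.

She should conclude that pinch recruits more of the labelled L4 neurons than gentle brushing under these conditions. She should report 30% and 10% as the fractions with detectable calcium responses, recognising that some sparsely firing cells may be missed and that the true ratio need not be exactly three.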